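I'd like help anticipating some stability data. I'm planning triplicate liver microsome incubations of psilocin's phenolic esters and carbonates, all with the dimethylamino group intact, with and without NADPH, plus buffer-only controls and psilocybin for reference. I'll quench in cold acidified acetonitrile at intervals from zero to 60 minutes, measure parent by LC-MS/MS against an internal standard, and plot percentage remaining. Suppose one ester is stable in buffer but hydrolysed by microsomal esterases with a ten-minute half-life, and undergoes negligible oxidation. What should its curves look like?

Microsomal esterases need no NADPH, so this ester will be hydrolysed whenever it is in contact with active microsomes. With negligible oxidation, adding the cofactor contributes essentially no further loss.

If the experiment misled despite clean controls, the likeliest unseen step would be the definition of time zero. Microsomal assays often prewarm compound with microsomes and then start with NADPH. Here, a five-minute prewarming would consume about 30% of the ester before the first sample, while the buffer control looked perfect. However, normalizing a first-order decay to that sample leaves its shape and half-life unchanged, so the cost is mainly signal. Starting with substrate avoids it. Continued hydrolysis after sampling is unlikely to matter, since cold acidified acetonitrile stops the enzymes and acid generally helps preserve phenolic esters.

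Poor detection could also produce small peaks unrelated to metabolism. However, the intact dimethylamino group protonates readily and should give a strong positive electrospray signal. A consistently weak response would also cancel in percentage remaining and could not create a progressive decline. It would matter only if samples approached the quantification limit, most plausibly at the last time point, which can be left out of the fit.

The curves with and without NADPH should therefore overlap and fall exponentially, assuming substrate is well below saturation. About 71% should remain at 5 minutes, 50% at 10, 25% at 20, 12.5% at 30 and 1.6% at 60. On a natural-log plot, both should be straight lines with a slope of about −0.069 per minute, while the buffer-only curve stays near 100%. That overlap is the expected signature of NADPH-independent hydrolysis. Psilocybin need not follow the same course, because its phosphate ester is cleaved by phosphatases rather than carboxylesterases.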